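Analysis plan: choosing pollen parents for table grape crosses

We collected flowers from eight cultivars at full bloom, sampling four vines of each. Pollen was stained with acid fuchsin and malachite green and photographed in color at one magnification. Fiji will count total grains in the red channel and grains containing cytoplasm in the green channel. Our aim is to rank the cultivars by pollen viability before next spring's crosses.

We will set the minimum particle area separately for the two channels. The red minimum will sit below the smallest aborted grains, and the green minimum just below the smallest viable grains of any cultivar. Both will come from objects classified by hand in all eight. Ranges of 60–800 pixels² in red and 100–800 pixels² in green are only starting points for our optics.

The reason is that viable pollen of certain cultivars bears small stained blobs, probably extruded cytoplasm, seen in green alone. A shared low minimum would score these as viable grains and promote those cultivars in the ranking, even with close agreement among vines.

Each channel will be thresholded, dilated, hole-filled, eroded and split by watershed, with circularity limited to 0.40–1.00. Viability will be 100 × summed green count / summed red count, from about 1,000 grains per vine.

Because the size of the bias is not established, we will also run the low green minimum and inspect the extra objects. Manual percentages will be compared within each cultivar. Wherever blobs and viable grains overlap in area, we will count by hand.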